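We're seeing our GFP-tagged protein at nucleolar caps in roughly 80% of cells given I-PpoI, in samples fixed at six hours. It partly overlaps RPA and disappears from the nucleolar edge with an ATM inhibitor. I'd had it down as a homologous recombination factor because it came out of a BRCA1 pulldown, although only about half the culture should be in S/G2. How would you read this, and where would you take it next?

My bet is that it's recruited to broken rDNA, but that doesn't yet make it an HR factor. ATM inhibition prevents the caps themselves forming, so any passenger would disappear too. Nor does 80% at six hours argue against HR. Resection of rDNA is largely confined to S/G2 for the first two hours, but can appear in G1 from about four, possibly because I-PpoI keeps recutting.

- I'd first give actinomycin D (about 50 ng/ml, two hours) to make caps without breaks. Recruitment there suggests it follows nucleolar segregation.
- Next, score your protein and RPA against Cyclin A at 1, 2, 4 and 6 hours after mRNA transfection, with parallel UBF and γH2AX stains to see which it tracks. An early S/G2 preference among damaged cells would fit HR. Include dead enzyme, and confirm with endogenous protein if possible.
- If recruitment is break-specific, deplete it with two siRNAs. Losing RPA and RAD51 from intact caps suggests resection, while losing only RAD51 suggests loading. Follow up with DR-GFP, checking cell cycle profiles.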